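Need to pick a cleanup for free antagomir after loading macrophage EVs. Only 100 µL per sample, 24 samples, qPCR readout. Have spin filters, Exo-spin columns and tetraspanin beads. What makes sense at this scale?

I'd use the Exo-spin columns, assuming they're the mini size. They take 100 µL, 24 samples are manageable in two batches, and size exclusion separates free oligo without pressing it against a membrane. Skip the kit's precipitation step, which can bring antagomir down with the EVs.

Equilibrate with PBS, load 100 µL onto the centre of the bed and elute in the specified volume, usually 180 µL. Use a fresh column for each sample and low-bind tubes. Don't chase recovery with extra buffer, because free oligo comes off next.

First, run three pilot samples: antagomir without EVs taken through the full loading procedure, EVs mixed with antagomir without loading, and EVs alone. These show carryover, passive association and assay background, respectively. I'd want the no-EV control at least five cycles later than a loaded sample. Even 0.1% carryover matters if only 1% loads, so try a second column if the gap is small, accepting some dilution and EV loss.

Tetraspanin beads are better if that control stays high, as it may with cholesterol-conjugated antagomir micelles or electroporation aggregates, which can elute with EVs. Capture overnight at 4 °C, wash three or four times, move to a fresh tube and lyse on the beads. Include a beads-plus-antagomir blank, since oligo can stick to beads through washes. If it's high, try blocking the beads first with 25 µg/mL poly(A) RNA for 5 minutes and recheck the blank, as this may not work for antagomirs and can interfere with poly(A)-tailing assays. You'll only measure the captured subset, and recovering intact EVs for cell treatment is difficult.

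Spin filters are my last choice, since small EV samples suffer variable membrane losses and aggregates are retained. If you need them, use 100 kDa with three or four 400 µL washes. They're most useful for concentrating column eluates.

For qPCR, add a spike-in at lysis and take a standard curve of the actual antagomir through extraction, since its modifications can affect recovery and reverse transcription. Those modifications also resist nucleases, so don't rely on RNase to remove leftovers.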